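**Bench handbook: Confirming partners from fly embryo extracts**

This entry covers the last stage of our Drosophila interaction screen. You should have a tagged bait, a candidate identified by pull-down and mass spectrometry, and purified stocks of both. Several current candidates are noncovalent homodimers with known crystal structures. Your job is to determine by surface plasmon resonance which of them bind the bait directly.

Never reject a dimer on the intact protein alone. Extract may contain free subunits that bind bait through a surface hidden in the purified dimer. Steps 4–6 matter most.

1. **Size-fractionate untreated extract if possible.** Finding the candidate at monomer size by mass spectrometry suggests that free subunits were available.

2. **Amine-couple the candidate, keeping activation light and density low.** This favors one tether per dimer. Write down the immobilized response.

3. **Run bait at about 0.05–25 µM, then reverse the orientation.** Avoid acidic regeneration, which could split the dimer prematurely.

4. **If both are negative, expose the candidate surface to 10 mM glycine for 30–60 seconds.** As a starting point, step from pH 3 toward pH 2, restoring running buffer each time. Use the mildest effective pulse to limit damage.

5. **Look for a plateau at half the immobilized response.** A singly tethered oligomer of n subunits retains 1/n. A smaller loss suggests incomplete dissociation, multiple tethers or dissociation during coupling.

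6. **Repeat the bait series, since the interface is now exposed.** For one site per subunit, Rmax = remaining immobilized response × bait mass / subunit mass.

7. **Exclude stickiness caused by acid.** Unrelated analytes must not bind, and bait must ignore an unrelated acid-treated protein. For independent evidence, flow 15–20-residue candidate peptides from inside and outside the interface over immobilized bait at 20 µM, then titrate. Binding confined to interface peptides supports that site.

8. **Record the verdict and the binding form.** Keep candidates with specific, concentration-dependent binding in either form. Reject those negative in both intact orientations and as verified monomers. Unverified dissociation leaves the case unresolved.

This procedure does not suit covalently linked or irreversibly unfolding subunits. It rests on a single protein pair, so rely on your own controls. A positive result proves neither native folding nor function in embryos.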